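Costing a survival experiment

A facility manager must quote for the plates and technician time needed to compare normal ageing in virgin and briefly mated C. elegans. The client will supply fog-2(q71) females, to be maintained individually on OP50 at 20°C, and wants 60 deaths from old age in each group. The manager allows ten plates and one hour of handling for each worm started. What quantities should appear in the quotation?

Costs follow the number of worms started, which here is far above the number of deaths ordered. The allowance used for unmated hermaphrodites, of which nine in ten remain, suggests 67 per group. With these females, that would deliver only about 30 suitable deaths. Over half of virgins are lost to vulval rupture, while about half of those mated for 24 hours die when eggs hatch internally.

First, confirm the target. Deaths per group should be about 16 × (standard deviation / difference)² for 80% power at two-sided 5% significance. Sixty deaths will detect a difference of just over half a standard deviation.

Second, divide by the share expected to die of old age, by default 0.40–0.45. Using 0.40 gives 150 females per group. This step more than doubles the price.

Third, convert animals into resources. Three hundred females require 3,000 plates and 300 hours at the manager's rates. List males and replacements for failed matings separately.

Fourth, include a pilot, since results differ between labs. Following 30 virgin and 30 mated females side by side until death adds 600 plates, 60 hours and several weeks. Recalculate each group from its own retention, leaving a margin for so small a sample. A cautious retention of one third would raise the main experiment to 180 per group, adding another 600 plates and 60 hours.

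Fifth, specify the records and analysis. Agree on exclusions in advance, with rupture defined as the intestine extruding through the vulva, and tabulate the day and cause of losses by group. The report must state that its lifespans apply to animals spared rupture and hatching. Because buying more worms does not remove that selection, include a second comparison that counts both as deaths.

The manager should quote 3,600 plates and 360 hours, plus mating costs, with the main cohort to be confirmed after the pilot.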